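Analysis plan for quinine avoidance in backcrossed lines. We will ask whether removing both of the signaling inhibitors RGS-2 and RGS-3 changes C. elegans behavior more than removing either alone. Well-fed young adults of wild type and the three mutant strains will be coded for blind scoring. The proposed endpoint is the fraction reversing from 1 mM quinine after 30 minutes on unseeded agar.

The 30-minute wait falls before the double mutant becomes hypersensitive, so it would mimic suppression. In C. elegans, both single mutants avoid 10 mM quinine poorly at 10 minutes off food, but by 30 avoid it normally and overrespond to 1 mM. The double needs about 45 minutes for hypersensitivity and 60 for normal strong-dose avoidance. We will therefore test both doses at 10, 30, 45 and 60 minutes, using fresh animals. We will calculate each mutant's difference from wild type at every point and base our conclusions on those curves.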